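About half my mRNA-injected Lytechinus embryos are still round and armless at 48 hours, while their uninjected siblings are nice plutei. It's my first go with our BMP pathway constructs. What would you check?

I'd first check whether they are radialized or just sick. Either too much or too little BMP signalling can give round, armless larvae, so this may be your phenotype, with only half receiving an effective dose.

Look at about twenty under crossed polarizers. Clear, swimming embryos with a gut and extra or misplaced spicules suggest a patterning effect. Opaque embryos with loose cells in the blastocoel and failed gastrulation suggest RNA toxicity or injection damage. If they have two normal spicules, give them another day, as injection often delays development.

Next time, coinject fluorescent dextran, sort by brightness and remove abnormal cleavers early, which also eliminates most polyspermic eggs. Try roughly 100, 200 and 400 ng/µl, going lower for ligands or activated receptors, alongside matched GFP mRNA and dextran alone. If only the bright construct embryos are round, work on consistent injection volume. If GFP embryos suffer too, lower the dose and reprecipitate and wash the RNA, checking it on a gel. If dextran alone harms them, use a finer needle and smaller bolus.

To confirm, fix some at mesenchyme blastula for phospho-Smad1/5/8 or tbx2/3. The dorsal signal should disappear with inhibition and spread with activation.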